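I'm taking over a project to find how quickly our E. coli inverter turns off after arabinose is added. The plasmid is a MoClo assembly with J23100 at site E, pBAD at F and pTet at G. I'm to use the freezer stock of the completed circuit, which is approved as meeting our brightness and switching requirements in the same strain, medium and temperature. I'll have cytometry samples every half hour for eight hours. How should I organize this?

Those sites make me pause, because J23100 is weakest behind E and pBAD behind F. Changing the four-base scar upstream of a promoter can shift expression more than tenfold. If I were moving these promoters into a new circuit and counting on their old strengths, I'd screen 36-base spacers for all three.

But I'm using the completed circuit, and it already does its job under my conditions. Whatever the scars contribute is included in that performance. I'm not borrowing a strength from another position, and inserting spacers would only give me a different plasmid from the one I've been asked to time. An ordinary time course is right.

First, I'll streak the stock on selective plates and start cultures from three separate colonies. I'll grow nonfluorescent cells of the same strain alongside them for background.

Second, I'll dilute into the approved medium and let the cultures reach steady exponential growth. I'll split each in two, take a starting sample, and add arabinose to one half. The untreated half will show any drift unrelated to induction.

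Third, I'll sample every half hour with fixed cytometer settings and gates. I'll record optical density too, and dilute with warm matching medium as needed, since growth helps clear existing GFP and affects the apparent switching speed.

Fourth, I'll subtract background from each median and divide the treated value by its untreated partner. I'll look over the histograms in case a median hides two populations.

Fifth, I'll interpolate the time at which each ratio reaches half its starting value, then report the mean and spread of the three replicates with their growth rates. That result will describe this plasmid in these conditions.

No rebuilding or spacer screen is needed, so I'll book the cytometer and streak the stock today.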